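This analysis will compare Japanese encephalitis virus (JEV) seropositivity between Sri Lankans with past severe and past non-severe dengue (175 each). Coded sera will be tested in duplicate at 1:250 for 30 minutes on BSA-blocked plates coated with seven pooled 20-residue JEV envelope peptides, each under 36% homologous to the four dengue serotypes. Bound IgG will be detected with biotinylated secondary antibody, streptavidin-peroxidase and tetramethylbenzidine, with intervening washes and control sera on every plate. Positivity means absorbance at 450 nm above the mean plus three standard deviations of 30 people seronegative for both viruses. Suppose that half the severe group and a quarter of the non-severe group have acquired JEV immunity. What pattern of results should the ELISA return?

Let's start with amounts. Serum IgG at roughly 10 mg/mL becomes 40 µg/mL at 1:250. If roughly 0.01–0.1% recognizes these peptides, we have 0.4–4 ng in a 100 µL well, against a coating that can probably capture tens of nanograms. Antigen shouldn't run out. Thirty minutes may not reach equilibrium, but controls get the same time, and biotin–streptavidin detection suits these quantities. Weak responders may be missed in both groups.

Could dengue antibodies swamp the result? Everyone has had dengue, and our cutoff comes from people who haven't. However, flavivirus cross-reactivity mainly involves the conserved fusion loop and folded surfaces. Our peptides share at most about seven of twenty residues with dengue, so strong binding would need those matches to cluster within an epitope. Occasional false positives are plausible, but erasing the contrast would take near-universal cross-reaction. With an illustrative 90% sensitivity and 10% false positivity, we would still get 50% versus 30%.

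We should therefore see clearly more positives after severe dengue, near 88 of 175 versus 44 of 175, an odds ratio around three. Missed responders and occasional cross-reactions may narrow that gap somewhat, but positivity should mainly reflect JEV immunity.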